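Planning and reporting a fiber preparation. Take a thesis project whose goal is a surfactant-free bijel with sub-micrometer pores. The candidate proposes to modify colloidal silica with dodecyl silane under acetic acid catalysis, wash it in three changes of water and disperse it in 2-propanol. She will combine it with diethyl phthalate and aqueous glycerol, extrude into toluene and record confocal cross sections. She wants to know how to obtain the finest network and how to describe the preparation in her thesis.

Washing leaves this silica near pH 3, which at 13% grafting produces pores roughly ten times larger than pH 8 does. Once her cross sections show the fine network, she can safely write, "Adjustment to pH 8 gave sub-micrometer pores, most plausibly by increasing negative particle charge." Writing "charge caused the refinement" would go too far, since adding base also introduces sodium, neutralizes acid and may break up aggregates. She should graft to 13%, bring the aqueous dispersion to pH 8 with 0.1 M NaOH before transfer into 2-propanol, and report both values.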